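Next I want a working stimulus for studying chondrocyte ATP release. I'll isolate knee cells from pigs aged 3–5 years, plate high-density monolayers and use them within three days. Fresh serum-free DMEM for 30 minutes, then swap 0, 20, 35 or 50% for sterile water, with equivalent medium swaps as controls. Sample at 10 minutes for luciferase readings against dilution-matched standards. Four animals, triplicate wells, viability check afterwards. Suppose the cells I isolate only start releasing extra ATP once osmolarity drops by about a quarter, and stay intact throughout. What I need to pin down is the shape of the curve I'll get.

Diluting the medium draws water into chondrocytes, and the swelling opens ATP release pathways within minutes. The matched swaps account for release caused by fluid movement, and the matched standards correct for salt effects on luciferase. Osmolarity falls in proportion to the water added, so starting from roughly 330 mOsm, my treatments give about 330, 265, 215 and 165 mOsm.

Could the monolayer distort the response? That would matter if the cells lost their ability to sense swelling, but they can swell and release ATP without a surrounding matrix, and three days at high density leaves little time for dedifferentiation. The assumed threshold also already describes these cells.

The curve should therefore be flat and then rise. ATP will stay near control at 0 and 20% water, be elevated at 35%, and probably be higher still at 50%, although it could level off. The bend lies between 20 and 35%, and with intact cells the rise reflects release rather than lysis. I'll use 35–50% water as the working stimulus.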